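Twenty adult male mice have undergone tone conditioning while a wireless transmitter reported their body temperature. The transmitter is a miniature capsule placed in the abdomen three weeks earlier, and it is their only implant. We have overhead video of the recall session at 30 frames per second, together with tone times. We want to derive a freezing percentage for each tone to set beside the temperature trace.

Each video frame differs from the previous one through camera noise and animal movement. Let M(t) be the number of pixels whose brightness changes by more than the noise level in an empty chamber. Walking and grooming make M large, whereas breathing alone leaves it small. Low M therefore indicates stillness.

The step from stillness to freezing can fail when equipment on the skull makes a mouse rest its head against the floor or wall, leaving even human observers unable to classify the bout. These capsules sit in the abdomen, so there is no head load to support, and the standard reasoning holds.

Choose a threshold T that best matches hand-scored clips, and verify it on other clips. Because brief pauses also lower M, set F(t) = 1 only within runs where M stays below T for at least one second, or 30 frames. Set F(t) = 0 elsewhere. For a tone spanning N frames, it follows that:

Percent freezing = 100 × ΣF(t) / N.

Compute the same quantity before the first tone as a baseline, and align the tone values with temperature.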